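Dear colleague,

The pores in a common culture insert are just 0.4 µm wide. Put lipid donor cells on one side and recipients on the other, and you may see no transfer, although unfiltered donor medium works. Large carriers possibly cannot fit through.

Similarly, antibodies cannot stain a nematode larva's inner cells until its cuticle is partly digested. Some strains inexplicably need longer, and look negative if hurried. In each case, an unresponsive target may never have been reached.

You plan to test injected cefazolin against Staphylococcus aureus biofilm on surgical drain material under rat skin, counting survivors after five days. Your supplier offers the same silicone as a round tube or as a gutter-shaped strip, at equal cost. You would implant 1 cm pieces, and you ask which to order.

The round form encloses its target, and enclosure tends to make any applied agent look weak. Cefazolin would be your lipid or antibody, and the tube your membrane or cuticle, so you might reject a useful treatment.

In mice, subcutaneous catheter pieces have no flow and fill with tissue and immune cells, probably screening bacteria from active antibiotics. I suspect that drains would too, and piloting both shapes against vehicle should tell you. For the main experiment, favour the gutter, which amounts to tubing split lengthwise before inoculation. Implant it hollow side down, directly against the tissue, and split any round stock you substitute in the same way.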